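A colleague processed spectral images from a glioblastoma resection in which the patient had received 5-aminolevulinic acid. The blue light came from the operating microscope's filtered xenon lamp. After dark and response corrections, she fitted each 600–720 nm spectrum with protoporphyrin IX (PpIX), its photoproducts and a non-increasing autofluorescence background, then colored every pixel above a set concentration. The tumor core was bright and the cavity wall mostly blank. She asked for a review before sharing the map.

The blank wall is not yet trustworthy. Filtered lamps leak light that reflects off tissue, survives both corrections and can tilt the background upward. Her model cannot follow that tilt, which inflates uncertainty and probably understates faint PpIX. She should refit using the background b₀ + b₁(λ − 660)/60, leaving both coefficients unconstrained. She should also replace the cutoff with opacity max(0, 1 − h/a), where a is each pixel's PpIX amplitude and h its 99.99% confidence half-width, keeping zero amplitudes transparent. The underestimate is only inferred, but refitting blanks with known PpIX signals added would size it.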